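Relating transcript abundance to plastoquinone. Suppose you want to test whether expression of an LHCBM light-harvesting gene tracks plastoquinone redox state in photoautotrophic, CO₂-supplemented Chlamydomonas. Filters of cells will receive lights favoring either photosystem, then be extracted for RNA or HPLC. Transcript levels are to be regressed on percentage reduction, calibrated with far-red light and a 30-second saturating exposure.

Forcing these percentages to stop at 100 erases differences the gene might track. In one strain so grown and handled, saturation reduces about half the total plastoquinone, yet five minutes of weak white light favoring photosystem II reduces roughly two-thirds.

Compare saturation with your most reducing treatment on split cultures, matching handling times. Consistently greater reduction under the treatment shows that the reference can be exceeded. As an initial remedy, try presenting expression against F, the ratio of plastoquinol to total plastoquinone, which is reference-free. Give the regression on 100 × (F − F_far-red)/(F_saturating − F_far-red) afterward, retaining the overshoots.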